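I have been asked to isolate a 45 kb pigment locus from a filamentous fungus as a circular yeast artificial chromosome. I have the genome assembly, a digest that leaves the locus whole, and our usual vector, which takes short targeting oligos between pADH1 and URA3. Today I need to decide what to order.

Short oligos might recover nothing from total DNA, yet that slot holds only about 130 bp. Dropping URA3 would leave me sorting through empty circles. I will therefore amplify 1 kb arms, set them in genomic orientation around the whole pADH1-URA3 cassette, and cut in a short linker between promoter and gene. Rejoined vector will express URA3 and die on 5-fluoroorotic acid, while capture will remove the cassette. The logic should carry over to fungal DNA, but the evidence is thin and bacterial, so I will check both ends and the middle by PCR.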